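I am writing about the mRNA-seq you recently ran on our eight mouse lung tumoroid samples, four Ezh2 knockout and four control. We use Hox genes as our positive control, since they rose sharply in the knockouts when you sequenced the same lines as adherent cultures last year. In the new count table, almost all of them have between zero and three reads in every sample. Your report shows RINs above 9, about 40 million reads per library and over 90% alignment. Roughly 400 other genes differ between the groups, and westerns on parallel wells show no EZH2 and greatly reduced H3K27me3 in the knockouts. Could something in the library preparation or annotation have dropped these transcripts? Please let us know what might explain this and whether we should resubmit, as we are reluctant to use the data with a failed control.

We would not resubmit yet. The likeliest explanation is that Hox genes remain silent in your tumoroids. In mouse lung tumor cells, Ezh2 loss can release them in adherent culture yet leave them off in 3D, so they are an unsuitable positive control here. The probable reason is that their promoters keep residual H3K27me3 in tumoroids even when global levels fall sharply, which ChIP-qPCR could check. Your westerns, the quality metrics and the 400 changed genes all support using the data. Report the Hox genes as unexpressed and ignore their fold changes.

A counting problem is less likely but easy to exclude, because reads overlapping other annotated transcripts in Hox clusters can be discarded as ambiguous. View the clusters in IGV alongside last year's alignments. If exonic reads are present but uncounted, the fix is to recount with last year's annotation and the correct strand setting. Running last year's reads through the current pipeline would test this too. Library preparation is very unlikely to remove one family of polyadenylated transcripts selectively.

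For independent confirmation, run qPCR on the submitted RNA for three Hox genes that responded last year, including adherent knockout RNA and controls without reverse transcriptase. If only the adherent sample amplifies, the difference is biological. New libraries are warranted only if tumoroid RNA shows clear expression despite absent reads.

For a replacement control, confirm the Ezh2 lesion in the reads and check whether your upregulated genes are enriched for lung H3K27me3 targets. Look first at lung lineage genes such as Foxp2, which tend to lose the mark and respond in tumoroids. Cdkn2a is another candidate if it is intact in these lines.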